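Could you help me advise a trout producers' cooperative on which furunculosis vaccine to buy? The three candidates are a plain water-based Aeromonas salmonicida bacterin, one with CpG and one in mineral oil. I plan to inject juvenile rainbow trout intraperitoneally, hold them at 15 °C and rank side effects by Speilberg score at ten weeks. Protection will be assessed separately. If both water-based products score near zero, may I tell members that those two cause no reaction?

Add an examination at about three weeks, and record pigment and fluid in their own right on both dates. At that early stage, plain bacterin commonly produces single pigment spots in the fat below the injection site, while bacterin with CpG leaves most trout swollen with abdominal fluid. Both still score low, because the Speilberg scale chiefly grades adhesions. By ten weeks the swelling has cleared, so your members would never hear of it.

Keep buffer-injected and uninjected fish under the same conditions and sample them each time, as occasional late spots follow buffer alone. Have someone unaware of the treatments assign the Speilberg score, grade adhesions and pigment individually from 0 (none) to 3 (extensive), and note distension and fluid.

These early findings do not make the water-based products worse than the oil one. Mineral oil gives persistent adhesions, which the scale detects well, and pigment that appears mainly late. Give the cooperative a table of adhesions, pigment and fluid for each product at each date, and base the purchase on that table together with protection.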